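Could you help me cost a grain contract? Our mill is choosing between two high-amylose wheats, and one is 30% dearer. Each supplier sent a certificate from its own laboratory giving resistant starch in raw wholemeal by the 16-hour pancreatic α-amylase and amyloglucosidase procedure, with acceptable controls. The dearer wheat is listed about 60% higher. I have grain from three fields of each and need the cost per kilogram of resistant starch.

Dividing price by the certified content could pick the wrong wheat. The laboratories may have used different pancreatic α-amylase lots, which alone can double a wholemeal result while controls and purified starch hardly respond. I would do this before signing.

1. Send all six samples to one laboratory for identical milling and side-by-side assay with one recorded lot. Ask for dry-weight values, with normal and high-amylose reference wholemeals and kit controls in every run.
2. Have everything repeated with a second lot. Flours respond unequally, so a 60% advantage could largely disappear even when both wheats are tested together.
3. For each lot separately, calculate cost = price per kilogram of dry wholemeal / resistant starch mass fraction.
4. Accept the premium as justified only if the dearer wheat's content exceeds 1.3 times the other's with both lots, allowing for uncertainty. If the lots give opposite answers, present both costings as unresolved.

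The evidence on lots is thin and cannot identify the accurate one. It also does not cover cooked foods, so measure baked products separately.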